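How can a defective enzyme look healthy on a blot? In today's reading, TTLL11 adds glutamate chains to tubulin and to an unidentified protein of nearly the same mobility. Mutants that bind microtubules poorly keep modifying the stranger, whose signal passes for tubulin's. More generally, a detection window collects everything that falls inside it, whatever I call it.

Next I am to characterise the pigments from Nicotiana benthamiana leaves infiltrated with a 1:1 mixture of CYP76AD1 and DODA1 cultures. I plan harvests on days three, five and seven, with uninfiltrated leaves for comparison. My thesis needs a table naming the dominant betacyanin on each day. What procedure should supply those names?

My window would be m/z 551, or absorbance around 538 nm. Betanin stands where tubulin did, and the stranger is gomphrenin I, which shares both values. Uninfiltrated leaves would not expose it, since it too depends on my genes. I could fill the table with betanin while making hardly any.

Here the stranger is actually expected to dominate, although support is limited. I am supplying no glucosyltransferase, and the plant's own probably attaches glucose at betanidin's position 6 rather than 5. I will get standards of both isomers, separate them on C18, and assign each harvest's peak by retention time and individual spikes. I will also add control leaves expressing a 5-O-glucosyltransferase as a third gene, which should shift the product to betanin's position.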